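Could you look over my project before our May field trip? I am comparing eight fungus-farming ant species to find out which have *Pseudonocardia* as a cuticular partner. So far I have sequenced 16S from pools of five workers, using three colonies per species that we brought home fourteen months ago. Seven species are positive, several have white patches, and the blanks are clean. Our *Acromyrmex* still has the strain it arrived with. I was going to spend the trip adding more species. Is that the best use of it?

Widespread positives like yours can arise in three ways: native cuticular populations, bacteria that settled on the ants in your facility, or gut bacteria released from pooled bodies. Fourteen months is long enough to acquire *Pseudonocardia* itself, and your stable *Acromyrmex* says nothing about the other genera. Gut and cuticular forms also share a 97% 16S cluster. I would spend May resampling your eight species.

1. Preserve ants at the nest. This matters most. Take both newly emerged workers and foragers, since abundance shifts with age, from several independent colonies per species.
2. Separate propleural plates from guts and sequence each directly, because culture can exaggerate rare strains. In *Apterostigma*, also sample any blooms beyond the plates.
3. Keep three characters: cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria. Your white patches could be another genus.
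4. Check any published records you use for captivity time, tissue, detection method and replication.
5. Weigh trace reads against blanks and wild *Acromyrmex*. Expect Actinobacteria usually to be below a quarter of field reads.
6. Score consistent field cuticle positives as present and adequately sampled negatives as absent, even where captive cuticles are positive. Describe that mismatch as probable laboratory acquisition. Species represented only by your current pools stay unknown.
7. For n colonies with no positives, give the 95% upper prevalence bound, 1 − 0.05^(1/n), which assumes reliable detection. Three colonies leave it at 63%, while ten bring it to 26%.
8. See whether contradictions disappear as you exclude captive and then whole-ant records. Rerun with and without rarefaction, and with sporadic carriers scored both ways.
9. Bring some sampled colonies home and sequence their plates again over the next eighteen months.

That last check is worthwhile because existing evidence rests on few captive colonies from one region. Likewise, limit your absences to the populations and body sites you examine.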